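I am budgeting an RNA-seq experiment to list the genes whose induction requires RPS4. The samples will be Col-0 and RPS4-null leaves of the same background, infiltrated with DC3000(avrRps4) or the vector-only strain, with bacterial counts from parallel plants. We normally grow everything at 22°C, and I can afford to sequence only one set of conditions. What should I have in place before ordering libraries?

Let the bacterial counts choose your temperature first. At 22°C the null resists as well as Col-0, with SNC1 doing part of the compensating. You would be comparing two resistant plants and could miss genes that either RPS4 or its backup can induce. Two degrees warmer, the null is fully susceptible and Col-0 still resists.

Because this outcome differs between labs and is not established across alleles, run a pilot with your line. Grow and infect both genotypes with both strains at 22°C and 24°C under matched light and humidity. Count on days 0, 2 and 4, and express protection as vector-only log count minus effector log count. Run it again with the chambers reversed. Avoid 28°C, where even wild type loses this resistance.

If the null remains protected at both settings, hold the order, since any gene list could be incomplete. If it loses protection at 24°C while Col-0 keeps it, sequence at 24°C, test for effector responses that differ between genotypes, and publish both sets of counts alongside.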